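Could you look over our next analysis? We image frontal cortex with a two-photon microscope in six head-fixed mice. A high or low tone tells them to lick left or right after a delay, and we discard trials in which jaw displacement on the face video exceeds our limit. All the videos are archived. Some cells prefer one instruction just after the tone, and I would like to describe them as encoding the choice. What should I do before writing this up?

Start with the videos, because jaw movements below your limit may differ by instruction and drive those cells. For each mouse, take the retained trials and measure jaw position relative to a pre-tone baseline. Predict the instructed side from tone and delay motion using cross-validated linear discriminant analysis, and compare with shuffled labels. Then see whether the early preference appears in mice whose motion decodes at chance. Build your claim on those mice, noting that video misses muscle tension. In mice whose jaws reveal the instruction, call the activity possibly movement-related.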